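A barrier between a method and its target can make the target seem absent. Calcium dye injected beneath a living mouse kidney's capsule labels some tubules but barely enters collecting ducts. The ducts then appear unresponsive, probably because the dye has poor access to them.

Gently detached Arabidopsis leaf hairs similarly stay pale after brief Toluidine Blue staining, although they contain the pectin it detects. Their undamaged cells probably admit dye slowly. In each case, a difference in accessibility passes for a difference in biology.

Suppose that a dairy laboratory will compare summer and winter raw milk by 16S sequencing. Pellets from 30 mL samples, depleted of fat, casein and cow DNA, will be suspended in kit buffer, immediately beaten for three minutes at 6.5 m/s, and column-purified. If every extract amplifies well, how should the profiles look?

Extraction must cross many kinds of boundary, and the least yielding will contribute too little. Cells that probably survive beating are the counterparts of the dark ducts and pale hairs, although here material must get out. Which genera suffer is a matter of observation: Staphylococcus and Streptococcus shares, and Shannon diversity, can be lower than with enzyme pretreatment, despite equally good yields. A seasonal rise in either genus could be overlooked.

Before beating, incubate with lysozyme and 100 U mutanolysin for 30 minutes at 37 °C, then with 10 µL proteinase K (12.5 mg/mL) for 30 minutes at 55 °C. Findings differ among laboratories, so compare treated and untreated replicates. Longer staining rescues leaf hairs, but longer, harder beating need not improve accuracy. Test gentle and hard settings on a whole-cell mock containing both genera, Gram-negatives and Corynebacterium, and select the closer match to its composition.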